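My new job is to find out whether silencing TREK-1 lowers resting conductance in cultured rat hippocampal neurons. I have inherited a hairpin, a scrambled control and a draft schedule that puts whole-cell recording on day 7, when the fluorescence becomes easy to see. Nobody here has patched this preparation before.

Fluorescence tells me the vector is expressed, but the neurons may still be developing the conductance I hope to remove. Scrambled controls of equal age cannot supply that missing effect. Mouse cerebellar granule cultures appear to settle at about two weeks, though that evidence is thin and my cells need their own timetable. I will pilot both groups at several ages, continuing until controls fire repetitively and their resting potential and input resistance level off. Then I will fix a window on that plateau and compare G = ΔI/ΔV there, alternating groups.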